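A student of behaviour would expect a flatworm that avoids light to have a healthy nervous system. However, worms depleted of glia, the cells that support neurons, perform almost normally when rested. Their deficit becomes plain after sustained shaking under a lamp, possibly because neural waste goes uncleared.

Likewise, macrophages and lymphatic lining cells seem scarcely able to fuse when grown in plentiful serum. Withdraw it, and apparent hybrids become much more common, perhaps because deprivation imitates stressed tissue. In both systems, favourable conditions hide a response that harder conditions reveal.

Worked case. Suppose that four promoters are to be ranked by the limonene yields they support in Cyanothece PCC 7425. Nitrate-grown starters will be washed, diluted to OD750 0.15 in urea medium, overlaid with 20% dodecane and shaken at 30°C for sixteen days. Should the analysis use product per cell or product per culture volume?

Either measure presumes that the collection method leaves the cells undisturbed after a change of medium. Yet indifference to a treatment on one diet says little about another. Nitrate cultures are the counterpart of rested worms or serum-fed cells, and show almost no response to dodecane. Dilute urea cultures are inhibited by it, although why is unknown. Yields would therefore be understated, and a useful promoter might be dismissed. Dividing by cell number would merely conceal the missing growth.

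Unlike the worm and fusion assays, this experiment benefits from suppressing the response. Immediate overlay on urea loses more limonene than it saves, so grow the cultures for about 72 hours before adding dodecane. Verify tolerance in this medium, and after any later change, using triplicates with immediate, delayed and no overlay. If growth still trails the overlay-free control, try later addition or a denser inoculum. Then rank the promoters by total product per culture volume, including whatever was withdrawn in samples.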